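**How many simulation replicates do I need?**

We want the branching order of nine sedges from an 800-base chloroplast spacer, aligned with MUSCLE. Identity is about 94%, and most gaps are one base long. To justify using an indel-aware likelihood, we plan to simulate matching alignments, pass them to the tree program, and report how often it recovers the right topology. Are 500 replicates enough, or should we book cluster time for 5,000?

**Best answer**

Trace the route that each kind of data takes. Your real sequences pass through a step that estimates something, while your test data arrive with that step already solved. Such a test flatters any method that depends on the details the step gets wrong, and more replicates only tighten the interval around the flattering number.

Here the step is alignment. Progressive aligners tend to squeeze unrelated bases into one column, trading gaps for mismatches. An indel model takes everything in a column as homologous, so it explains these mergers with events that never happened. Your simulated columns contain no mergers, so you would probably overstate its accuracy for the sedges.

High identity is no protection. With ClustalW at about 94%, the model's whole topological advantage can vanish, leaving it slightly behind treating gaps as missing, although its advantage on a score that includes branch lengths can survive. For MUSCLE this is a suspicion, which your simulation can settle.

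Strip the gaps from each simulated family and realign with your actual MUSCLE settings, matching identity and gap content to the spacer after realignment. Run both gap treatments on the true and realigned versions. From the success rates, compute 100 × (indel − missing) / max(indel, missing), and bootstrap over simulated trees. Start with your 500, add more if the interval is too wide to be useful, and choose by the realigned result.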